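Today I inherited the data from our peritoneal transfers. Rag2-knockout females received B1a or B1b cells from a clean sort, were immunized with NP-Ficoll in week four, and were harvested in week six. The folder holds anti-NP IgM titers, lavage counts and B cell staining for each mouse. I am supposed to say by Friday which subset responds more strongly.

Ordinarily I would compare group titers, but B1a recipients may now also hold B1b cells, masking a difference even after normalization to total B cells. Instead I will gate B1 cells independently of CD5, split them by CD5, and multiply each subset's fraction of live cells by that mouse's live lavage count. Then I will plot anti-NP IgM against each number and their sum, looking within groups. Titers that best follow B1b counts would implicate CD5-negative cells. Reports of this shift are sparse and conflicting, so I will first check whether our mice show it.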